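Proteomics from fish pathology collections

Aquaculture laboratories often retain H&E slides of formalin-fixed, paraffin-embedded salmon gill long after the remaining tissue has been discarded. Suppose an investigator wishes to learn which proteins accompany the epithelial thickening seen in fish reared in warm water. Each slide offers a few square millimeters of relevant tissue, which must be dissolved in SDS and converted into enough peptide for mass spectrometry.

Most workers would first reduce and alkylate the extract, then remove the detergent on SP3 beads. With H&E tissue, this sequence can shrink the peptide harvest as much as fivefold. The favored explanation, still unconfirmed, is that eosin and iodoacetamide together interfere with digestion. Purifying the protein before either cysteine reagent is added gives a harvest close to that of unstained material.

The extract is therefore prepared without reductant and mixed with ten parts beads to one part protein by mass. Binding takes 10 minutes after the addition of 2.5 volumes of acetonitrile. Two rinses in 70% ethanol and one in acetonitrile follow. Once in 50 mM ammonium bicarbonate, the protein is reduced (10 mM DTT, 50 °C) and then alkylated in the dark (20 mM iodoacetamide, 22 °C), allowing 45 minutes per reaction. Tryptic digestion and peptide clean-up complete the preparation.

Because this practice rests on experience with human brain, its benefit in gill needs checking. Prepare equal stained and unstained areas from several fish both ways, and compare total peptide by fluorescence. Identification counts at equal loading will miss the difference.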